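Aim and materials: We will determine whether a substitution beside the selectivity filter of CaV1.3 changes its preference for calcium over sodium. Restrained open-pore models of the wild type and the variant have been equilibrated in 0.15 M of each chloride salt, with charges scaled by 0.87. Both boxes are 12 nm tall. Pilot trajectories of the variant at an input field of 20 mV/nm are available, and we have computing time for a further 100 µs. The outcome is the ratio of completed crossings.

Production voltage: Both models will run at 9.5 mV/nm. Effective voltage, the product of scaling factor, field and box height, will then be about 99 mV. The pilot setting corresponds to about 209 mV, where even a normally selective model may pass the two ions almost equally. At that setting we could mistake a voltage effect for a defect, or miss a real difference because both pores have lost selectivity. Pilot counts will therefore be reported separately.

Sampling: Each model will receive nine 5 µs replicates. We expect a few calcium crossings per microsecond and far fewer sodium crossings. Sparse counts will be addressed only by adding simulation time.

Block check: The remaining 10 µs will go to calcium-free controls at the same voltage. We will compare sodium conductance and filter occupancy with and without calcium, since the voltage at which block fails is not well established.

Reporting: We will give raw counts and ratios with exact 95% intervals, or lower bounds if no sodium crosses. Conclusions will apply to these modeled states at 99 mV.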